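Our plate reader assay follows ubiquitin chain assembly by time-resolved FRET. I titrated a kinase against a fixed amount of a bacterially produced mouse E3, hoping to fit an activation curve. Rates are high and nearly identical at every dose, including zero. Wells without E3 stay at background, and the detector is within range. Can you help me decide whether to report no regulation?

Your zero-dose wells may contain E3 that was phosphorylated, and thereby activated, inside the bacteria. FRET cannot reveal that history, and precedent is slim, so test it. Dephosphorylate some E3 with lambda phosphatase, verify removal by blot or intact mass, and repurify. Repeat the titration on this stock, with equal amounts of original and mock-treated E3 on the plate. A lowered starting rate that climbs as kinase restores phosphate supports regulation. If the stripped stock stays just as fast, phosphate is unnecessary for chain assembly here.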